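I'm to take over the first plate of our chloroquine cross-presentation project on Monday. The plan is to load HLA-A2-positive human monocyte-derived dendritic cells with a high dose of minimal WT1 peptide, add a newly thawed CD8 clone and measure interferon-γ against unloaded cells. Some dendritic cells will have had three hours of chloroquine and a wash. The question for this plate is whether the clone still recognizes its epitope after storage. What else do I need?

This plate asks only about the clone's recognition, and high-dose peptide is a valid test of that. I would need HLA-A2 staining if I were blaming a weaker antigen response on endosomal processing, since chloroquine can lower MHC-I on these cells without denting the peptide response. On Monday, though, I'm claiming nothing about a route or about how much MHC-I remains. A clear signal above unloaded cells answers the question I've been given. I'll run the plate as written and accept the clone if it responds specifically to the peptide.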